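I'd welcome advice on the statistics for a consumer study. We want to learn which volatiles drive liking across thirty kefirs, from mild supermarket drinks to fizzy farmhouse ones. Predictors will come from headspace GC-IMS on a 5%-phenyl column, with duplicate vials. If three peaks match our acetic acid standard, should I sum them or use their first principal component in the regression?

Both choices treat several signals as having one source because a single reference reproduces them all. In a mixture, the same pattern can be assembled from unrelated components. Merging the signals then blends their effects and credits something that may not have been measured.

For you, two of those peaks could be fruity ethyl acetate, especially in the fizzy, yeast-rich drinks, and the third could be buttery diacetyl. Acetic acid can fail to show at all, even at 700 mg/L. Your model might announce that consumers enjoy vinegar notes while missing the two aromas that they actually like.

Keep the peaks separate until you've checked, because this mimicry doesn't occur in every lab. Map individual standards of the acid, both aroma compounds and ethanol. Assay the acid independently, then look at low-yeast kefirs holding at least as much as the farmhouse ones. If they lack the peaks, use the assay as your acid predictor, and tentatively rename only the peaks that match your aroma standards. If diacetyl and the acid overlap, try a drift tube close to 120 °C or a polar column before collecting the full set. Combine only peaks that prove to share a compound.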